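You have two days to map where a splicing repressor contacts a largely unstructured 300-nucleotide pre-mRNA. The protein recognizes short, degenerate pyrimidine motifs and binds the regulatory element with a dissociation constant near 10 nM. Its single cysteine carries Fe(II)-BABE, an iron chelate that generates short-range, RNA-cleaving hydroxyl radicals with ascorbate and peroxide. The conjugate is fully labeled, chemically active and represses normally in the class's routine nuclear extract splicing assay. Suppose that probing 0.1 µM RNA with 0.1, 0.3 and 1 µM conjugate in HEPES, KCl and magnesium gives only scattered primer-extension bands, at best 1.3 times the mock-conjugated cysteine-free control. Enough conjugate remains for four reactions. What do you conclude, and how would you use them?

A best signal of 1.3 times background gives me no map, but it doesn't show that the protein failed to bind. The conjugate is labeled, chemically active and able to repress, so dead reagent and damaged protein are poor explanations. Too little binding is also unlikely, since even the lowest concentration is ten times the dissociation constant. Adding more would waste what remains.

Could the cysteine simply point away from the RNA? It could, and I can't fix that in two days. HEPES scavenges radicals too, but cleavage immediately beside a tethered iron should be fairly resistant to that.

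What else separates the assay that works from the one that doesn't? In extract, the RNA is coated with other proteins, which cover incidental sites and may stabilize the repressor at its proper element. In my buffer, the repressor has 300 mostly exposed nucleotides to itself, probably containing many short pyrimidine runs. At equal protein and RNA concentrations, it could spread among sites and registers, while excess protein would fill still weaker ones. Tight binding doesn't guarantee a unique position, and a strong band needs iron beside the same nucleotide on many molecules. That would explain scattered, faint cuts throughout the titration.

Competitor tRNA might sharpen the pattern, but it would neither cover the transcript's other sites nor supply partners. Extract can do both, and I already know the conjugate functions there. The risk is that glycerol, thiols and catalase weaken the chemistry, so I'd keep additives as low as repression allows.

I'll therefore treat the result as uninformative, with dispersed binding my leading explanation, though I'm only moderately confident of a rescue. All four reactions go into nuclear extract under the routine splicing conditions, as duplicates at the lowest conjugate dose that represses well and at a modestly higher dose. I'll let complexes assemble, pulse with ascorbate and peroxide, and purify the RNA for primer extension. Matched cysteine-free reactions in extract cost no conjugate, and I'll map only clusters that rise reproducibly above them.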